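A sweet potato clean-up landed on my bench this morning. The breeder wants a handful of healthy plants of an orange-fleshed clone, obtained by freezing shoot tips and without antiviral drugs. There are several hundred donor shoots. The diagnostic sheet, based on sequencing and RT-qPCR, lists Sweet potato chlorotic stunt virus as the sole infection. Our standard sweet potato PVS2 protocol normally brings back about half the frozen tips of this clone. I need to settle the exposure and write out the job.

My first question is whether the cells that survive an ordinary freeze are likely to carry this virus. With stubborn viruses such as Potato virus S or M, they probably do. If freezing were my only tool against one of those, I would extend PVS2 exposure until just 3–5% or so of frozen tips regrew, treating that thinly supported target as a starting point.

The sheet, however, lists only chlorotic stunt virus, which is limited to the phloem. The meristem contains no differentiated phloem, and the older tissue that does contain it dies during a normal freeze. I have no reason to sacrifice regrowth, so I will use our standard exposure.

1. I will cut about 60 apical tips, each 1 mm long, from vigorous donors. At our usual recovery, that should leave far more plants than the breeder needs.
2. I will give them the usual sucrose preculture and loading treatment, followed by PVS2 at our established time and temperature. A few extra tips will go through the solutions without freezing, so that I can trace the cause if recovery is poor.
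3. I will freeze the main batch on foil in liquid nitrogen for an hour, rewarm it quickly in 1.2 M sucrose, and allow 20 minutes for the PVS2 to wash out.
4. I will move the tips through our sweet potato recovery media, keeping them dark at first. Only organized shoots will count as regrown, and each will get its own line number.
5. After three months I will test every line by RT-qPCR, alongside an infected donor and a healthy control.
6. I will grow the negatives for three months in a greenhouse screened against whiteflies, which spread this virus, and test them again in case a low level of infection escaped the first assay.

Lines that pass both tests can go to the breeder.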